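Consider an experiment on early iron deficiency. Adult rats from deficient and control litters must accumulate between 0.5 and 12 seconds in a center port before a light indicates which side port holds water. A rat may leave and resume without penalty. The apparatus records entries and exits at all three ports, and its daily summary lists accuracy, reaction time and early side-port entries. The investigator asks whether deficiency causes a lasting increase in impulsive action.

Because the hold can be resumed, a rat can begin a premature response and abandon it without appearing in the summary. Such responses take little effort and are several times as common as completed ones, so omitting them can hide an impairment.

Sort all withdrawals before the light by their ending. A prompt return with no side-port visit is a premature initiation, whereas reaching a side port before the light is a false alarm. Both are primary outcomes. With diet concealed, inspect withdrawal durations and set limits that exclude flicker and disengagement, checking video so that real initiations survive.

Drop correction trials, then express each outcome as events per trial for each rat, allowing several events in one trial. Keep short and long holds apart, using a preselected boundary such as four seconds, since easy trials dilute differences. Test diet, hold length and their interaction, accounting for sex, litter and repeated measures.

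Evidence for this approach is limited to unpenalized holds, and initiations are not always more sensitive. Present both outcomes, and measure activity separately if hyperactivity is a competing explanation.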